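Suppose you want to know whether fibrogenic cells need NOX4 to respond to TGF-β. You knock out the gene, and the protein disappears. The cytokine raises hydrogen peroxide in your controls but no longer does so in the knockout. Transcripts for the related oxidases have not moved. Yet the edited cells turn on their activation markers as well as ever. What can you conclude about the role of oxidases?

Very little so far, because you have not shown that peroxide is low. These cells can lose the induced rise and still sit above the control baseline. NOX1 can sustain that output with no change in its own expression, while p22phox, a subunit the two enzymes share, climbs.

So first divide the H₂O₂ produced by milligrams of protein and hours of assay. Compare both genotypes, treated and untreated, without normalising to vehicle. If the knockout is high and flat, look for another source.

Next, measure p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners by qPCR and immunoblot. Then transiently silence the remaining oxidase in the knockout. Both peroxide and marker induction must fall. Before claiming redundancy, show that only combined knockdown blocks the response in unedited cells and a second line.

Labs disagree here, and a causal role for p22phox is unproven. In many fibroblasts, losing NOX4 alone impairs activation, so run these checks on your own cells.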